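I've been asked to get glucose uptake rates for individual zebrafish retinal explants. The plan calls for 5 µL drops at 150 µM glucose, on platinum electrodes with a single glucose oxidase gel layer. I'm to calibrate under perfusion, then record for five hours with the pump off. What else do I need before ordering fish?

I need controls first. In drops like these the enzyme's peroxide piles up, lifting tissue-free current by roughly half even after allowing for evaporation. The perfusion slope would make the retinas look less hungry than they are. I'll include empty drops and put an enzyme-free gel electrode in every drop.

If that electrode carries much signal, my first shot will be a model with both glucose and peroxide. I'll calibrate before and after, fit V(t) = V0 − E·t, and fit background-subtracted current as I·V(t)/V0 = a·exp(−kP·t) + c·exp(−k·t). That assumes a mixed drop, linear response and first-order uptake. My working bet is that the quicker rate is depletion, k, leaving kP as peroxide clearance. Fits with complex exponents get thrown out.

With half the peroxide collected, the sensor's share is kE ≈ S/(F·V0), from the calibration slope and Faraday's constant. Retinal uptake is then (k − kE)·C0·V0·exp(−k·t), with C0 at 150 µM.

I'll order enough fish to harvest extra drops at three times for a separate glucose assay, and the assay wins any disagreement.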